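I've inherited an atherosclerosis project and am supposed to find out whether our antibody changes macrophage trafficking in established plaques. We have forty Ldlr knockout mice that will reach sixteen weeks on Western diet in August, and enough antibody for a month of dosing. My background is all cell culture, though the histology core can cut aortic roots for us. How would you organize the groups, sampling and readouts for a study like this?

I'd run a baseline group and two treatment arms, measuring monocyte entry and macrophage retention separately, because plaque macrophage content alone can't establish a trafficking change.

1. Allocate 10 mice to baseline, 15 to antibody and 15 to isotype control, balanced by sex, cage and cholesterol. Keep them on Western diet. Without pharmacokinetic data, 10 mg/kg intraperitoneally twice weekly is a common starting point.

2. To measure retention, give everyone 1 µm fluorescent latex beads intravenously (about 200 µL, diluted 1:4 in PBS) a week before dosing. These label mainly Ly6C-low monocytes, and persist in plaques. Check blood labeling at 24 hours, and harvest the baseline group when dosing starts. Fewer beads after four weeks suggests exit, though exit may be slight in progressing plaques.

3. To measure entry, inject EdU (50 mg/kg intraperitoneally) 72 hours before the final harvest, and check blood monocyte labeling at 48 hours. EdU-positive plaque macrophages include recruits and locally dividing cells, so co-stain for Ki67.

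4. At harvest, collect blood for cholesterol and monocyte counts, since either could explain a plaque difference. Perfuse with PBS, freeze the roots in OCT, and digest the arches for flow cytometry.

5. Request serial 8 µm cryosections through the valve, since paraffin processing dissolves beads and lipid. Score five or six matched levels blind for lesion area, CD68, beads, EdU and TUNEL, averaging per mouse. Make EdU-positive macrophages, adjusted for blood labeling, your primary endpoint.

If you expect the antibody to promote exit, switch both arms to chow when dosing starts, as regression is the better setting for that. If it isn't a mouse antibody, check terminal drug levels, because anti-drug antibodies can clear it within the month.

Before August, get the labeling onto your animal protocol and rehearse on spare mice. Root orientation is the easiest thing to ruin, so have the core show you how to embed.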